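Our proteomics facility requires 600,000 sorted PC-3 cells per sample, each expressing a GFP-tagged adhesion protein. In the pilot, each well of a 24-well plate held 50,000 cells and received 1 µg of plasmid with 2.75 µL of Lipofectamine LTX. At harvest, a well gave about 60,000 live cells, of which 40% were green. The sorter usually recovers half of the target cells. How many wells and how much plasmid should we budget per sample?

Each well supplies V live cells, a fraction p express, and the sorter recovers a fraction r. Collecting N cells at dose d therefore requires:

Wells = N / (V × p × r), and plasmid = wells × d.

The pilot values give 50 wells and 50 µg. However, V and p both depend on d, and 1 µg is probably well beyond their best product. PC-3 cells absorb abundant plasmid and respond with interferon, which may explain why less DNA can give more expressing cells.

Settle d before budgeting. Test 1, 0.5, 0.25, 0.1 and 0.05 µg in triplicate, always with 2.75 µL of LTX. Omit filler DNA, which could provoke the same response. Determine V × p at 24 and 48 hours, confirm that the cells are bright enough to gate, and select the lowest dose where that product plateaus.

If 0.1 µg brought p to roughly two-thirds with V unchanged, each sample would need about 30 wells and 3 µg. The benefit is not established across constructs, so order supplies from your own measured values.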